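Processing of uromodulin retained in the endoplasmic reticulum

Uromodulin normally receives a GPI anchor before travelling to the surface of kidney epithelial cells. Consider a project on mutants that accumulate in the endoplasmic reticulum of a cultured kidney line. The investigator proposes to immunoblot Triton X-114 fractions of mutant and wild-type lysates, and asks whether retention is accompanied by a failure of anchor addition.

Phase partitioning reports how a protein behaves in detergent, which need not reveal its anchorage. Certain anchored prion mutants in mouse N2a cells remain partly aqueous, and uromodulin should be checked for the same behaviour.

First digest the native detergent phase with the phospholipase PIPLC, including an undigested sample and an endogenous anchored control. Release establishes an anchor without denaturation.

If only the control responds, or much of the mutant is aqueous, adjust the unresolved pool to 2% Triton X-114. Treat 120 µL with 120 µL of 6 M guanidine hydrochloride for 45 minutes at room temperature. Add 150 µL of 2% and 1,000 µL of 0.1% detergent buffer, separate at 37°C and discard the aqueous phase. This washout is critical, since simply lowering guanidine to about 0.5 M leaves PIPLC ineffective. Clear the detergent phase on ice with 550 µL of 0.1% buffer, incubate matched samples with and without 8 U enzyme for 2.5 hours at room temperature, and repartition.

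Because resistant anchors exist, the investigator should leave unreleased material unassigned and classify each released mutant as retained despite anchor addition.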